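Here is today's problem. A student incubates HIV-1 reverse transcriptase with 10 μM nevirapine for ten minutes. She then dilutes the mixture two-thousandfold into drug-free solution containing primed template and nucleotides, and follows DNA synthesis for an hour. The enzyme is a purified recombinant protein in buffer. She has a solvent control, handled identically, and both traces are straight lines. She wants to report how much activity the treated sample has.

Your first instinct is probably to fit two slopes and divide the treated one by the control. Before we do, recall when removing this drug gives trouble. In cells held for hours at a high dose, vector cDNA synthesis can stay low well after the medium is changed. Nobody has settled why. Cells might retain drug or respond to it, and stalled particles can decay while they wait.

Now look at what is in her tube. It is purified protein in buffer. There are no cells to hold drug or mount a response, and no particles to fall apart. We can calculate the remaining concentration directly: 10 μM divided by two thousand is 0.005 μM. The relative rate is about 1/(1 + C/K), so with an inhibition constant K near 0.1 μM, we expect roughly 95 percent of control activity.

Your instinct is therefore right. Take dilution as time zero, fit each line, and report the ratio of slopes with its uncertainty across replicates. She has no need for a lag term.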